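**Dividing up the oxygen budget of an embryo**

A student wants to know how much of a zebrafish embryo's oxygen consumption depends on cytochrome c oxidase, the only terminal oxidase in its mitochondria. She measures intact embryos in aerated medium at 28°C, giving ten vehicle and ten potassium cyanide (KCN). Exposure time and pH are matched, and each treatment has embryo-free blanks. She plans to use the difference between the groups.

Inhibitor subtraction needs care in animals that possess alternative oxidase (AOX). When such animals are intact and unstressed, cyanide or the AOX inhibitor salicylhydroxamic acid (SHAM) can increase oxygen consumption if given alone, and stress may abolish or reverse the increase. The evidence varies among laboratories, so anyone using those species should compare each drug with vehicle and infer AOX capacity from what SHAM removes in the presence of cyanide.

Zebrafish, however, have no AOX. Once cyanide blocks cytochrome c oxidase, their mitochondria have no second oxidase to take over. The student can proceed as planned, without a SHAM treatment.

1. Subtract the matching blank from each rate, and express the results per embryo at the same developmental stage.
2. Confirm that a higher KCN dose lowers consumption no further.
3. Calculate cyanide-sensitive respiration as rate(vehicle) − rate(KCN).
4. Divide by rate(vehicle), and report this fraction with a confidence interval.

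The result is the usual estimate of consumption that depends on cytochrome c oxidase. The remainder is reported as cyanide-insensitive consumption.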